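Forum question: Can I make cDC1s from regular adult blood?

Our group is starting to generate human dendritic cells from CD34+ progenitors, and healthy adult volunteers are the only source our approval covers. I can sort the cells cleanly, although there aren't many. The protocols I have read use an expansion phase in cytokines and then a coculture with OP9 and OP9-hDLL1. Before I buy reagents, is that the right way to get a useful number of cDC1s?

Best answer: You can, but those protocols were built for cord or mobilized cells. Yours may refuse to expand feeder-free and then struggle on OP9. Skip the expansion phase and make three quarters of the feeder layer human bone marrow mesenchymal stromal cells (MSCs). That can lift live yield around tenfold, to about 100 cells per progenitor, while favoring the cDC1-like phenotype.

Each round-bottom 96-well gets 2,250 MSCs irradiated at 16 Gy and 750 OP9-hDLL1 irradiated at 30 Gy. Let them settle for 24 hours, wash gently, and put in 1,000 CD3−CD19−CD34+c-KIT+ cells. Grow them for two to three weeks in IMDM with 10% fetal calf serum, penicillin/streptomycin and 50 µM β-mercaptoethanol. Supplement with 100 ng/mL FLT3L, 5 ng/mL apiece of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF, refreshing half every six to seven days.

Only one lab's data underlie these numbers, and not everyone finds MSCs necessary. Check for yourself with side-by-side wells, counting XCR1+CLEC9A+ cells, because CD141 also picks up monocytic cells.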